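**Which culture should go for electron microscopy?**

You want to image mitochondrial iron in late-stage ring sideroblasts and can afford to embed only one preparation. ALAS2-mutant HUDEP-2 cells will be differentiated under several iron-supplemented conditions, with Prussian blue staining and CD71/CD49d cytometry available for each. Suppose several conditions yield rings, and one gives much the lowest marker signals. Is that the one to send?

These cells have impaired heme synthesis, which changes what a dim profile can tell you. Such mutants fall below wild type in both CD71 and CD49d, yet fewer of every hundred cells look mature on a slide. The dimmest flask therefore need not be the richest in late erythroblasts.

Before embedding, make a May-Grünwald-Giemsa preparation from each condition and classify the cells by stage. Record those percentages with the flow values. Send a condition offering both rings and plentiful late forms, and describe it as late by morphology.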